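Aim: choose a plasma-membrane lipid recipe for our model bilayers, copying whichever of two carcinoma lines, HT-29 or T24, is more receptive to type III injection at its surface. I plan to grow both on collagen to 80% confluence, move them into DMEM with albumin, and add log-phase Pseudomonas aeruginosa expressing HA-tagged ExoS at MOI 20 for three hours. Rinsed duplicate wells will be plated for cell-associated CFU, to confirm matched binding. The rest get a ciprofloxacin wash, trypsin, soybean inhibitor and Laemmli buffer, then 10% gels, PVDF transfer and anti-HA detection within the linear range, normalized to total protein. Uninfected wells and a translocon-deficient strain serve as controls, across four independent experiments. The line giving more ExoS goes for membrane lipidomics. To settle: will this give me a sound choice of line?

For your lipid choice to follow, the ExoS band must reflect delivery across the plasma membrane. Several alternatives are already well covered. Trypsin should remove exposed ExoS, the inhibitor protects it during lysis, and albumin medium avoids serum-triggered secretion. Linear detection and total-protein normalization are reasonable, and the CFU counts should catch large differences in bacterial association.

Timing is less comfortable. With a doubling time of roughly 40 to 60 minutes, an MOI of 20 could become 160 to 450 by harvest, while injection begins within minutes of contact. ExoS also acts on the host in ways that can restrain further delivery. A three-hour band may therefore report where each line levels off, together with degradation and loss of rounded cells, more than how readily injection starts.

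Three hours also leaves ample time for some bacteria to enter the cells, and these two lines need not take them up equally. Internalized bacteria can keep producing ExoS and inject it across the vacuole membrane. Even if only 5% were internalized, a twentyfold longer period of secretion would let them rival the entire surface population. Those figures are illustrative, but they show that a small fraction could matter. Your CFU count combines inside and outside bacteria, trypsin cannot reach internal ExoS, and ciprofloxacin kills bacteria without removing protein already made. The translocon-deficient strain only partly controls for this, because it cannot inject from a vacuole and may survive differently there. The stronger band could thus identify the line that engulfs more bacteria, sending the wrong membrane for lipidomics.

I am moderately confident that the present endpoint could mislead you, and would make two changes. First, compare the lines with uptake blocked by cytochalasin D alongside vehicle, confirming the block by amikacin protection. Second, sample early, at roughly 30, 60 and 90 minutes, and compare the initial rise in ExoS. Choose a line only if its early advantage persists with uptake blocked, since actin disruption can itself alter injection.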